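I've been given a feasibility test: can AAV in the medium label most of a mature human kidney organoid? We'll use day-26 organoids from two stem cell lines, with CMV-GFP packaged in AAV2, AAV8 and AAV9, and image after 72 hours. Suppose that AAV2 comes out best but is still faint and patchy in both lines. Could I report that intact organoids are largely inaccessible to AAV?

I would be making a claim about a whole family from three of its members. A contest identifies only the best entrant. When relatives differ widely in the cells that they can deliver to, several failures may say more about the shortlist than about the target.

My shortlist holds the usual culture capsid and two known mainly from animal work. AAV2 could easily win while being mediocre, since it reaches only about one renal epithelial cell in ten even in a monolayer, where depth is no obstacle. Repeating that in two lines would make the result reproducible without showing a barrier. My report could lead the group to abandon a workable method.

The missing entrant is AAV6. Added to the medium, it labels nearly every cell in renal monolayers and gives fluorescence over almost the entire organoid. Receptor use might explain this, but that hasn't been tested, and I shouldn't assume the monolayer percentage in three dimensions.

I'll add AAV6 with the same cassette, dose every capsid at 100,000 vector genomes per cell, and include untransduced wells. At 72 hours I'll run flow cytometry on dissociated organoids and section others to see inside. Any statement about accessibility has to wait until I've seen the AAV6 cores.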